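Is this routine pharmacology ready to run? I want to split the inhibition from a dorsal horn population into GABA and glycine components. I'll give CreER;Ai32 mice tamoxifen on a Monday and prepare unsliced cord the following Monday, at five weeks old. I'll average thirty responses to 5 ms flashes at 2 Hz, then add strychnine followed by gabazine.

Best answer: Look at how little time separates turning on a gene from relying on its product. Expression can be detectable long before it is useful.

Your flashes must open enough channels to fire the interneurons. In one dorsal horn line, a week of Ai32 expression gives only small depolarizations, probably because the opsin takes weeks to accumulate. You risk spending the cohort with no synaptic current to block.

Allow at least three weeks after tamoxifen, which for your age means injecting at postnatal day 14. Then patch fluorescent cells and check spiking from rest at 0.1, 2 and 10 Hz on your rig. Even constitutive lines range from frequent failure at 2 Hz to reliable firing at 10 Hz in different labs, for reasons nobody has isolated. Collect your drug baselines at 0.1 Hz once that works, and go faster only if the cells keep up.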